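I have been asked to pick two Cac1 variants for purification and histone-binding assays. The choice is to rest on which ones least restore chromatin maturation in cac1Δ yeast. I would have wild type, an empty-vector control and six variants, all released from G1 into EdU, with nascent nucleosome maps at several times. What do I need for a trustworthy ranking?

My whole scale hangs on the empty-vector control, and that is simply cac1Δ. It replicates at about the normal time without label, but EdU that works for wild type may set off its checkpoint and seriously disrupt S phase. With one dose for everything, I could end up ranking relief from label stress and spend months purifying the wrong proteins.

The evidence is only qualitative, so I have no safe dose to look up. I will release every strain with and without the proposed EdU, run flow cytometry for DNA content, and blot for Rad53 phosphorylation if we have the antibody. Anything equally slow without EdU needs its strain background or arrest investigated.

If the label disturbs even one strain, I will reduce exposure and retest. Failing that, the entire panel, including wild type, goes over to heavy-to-light isotope labelling and CsCl gradients. Mixing labels would skew the ranking, because isotopes miss the youngest chromatin. I will choose the two variants from maps made with one label that leaves the whole panel's replication alone.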